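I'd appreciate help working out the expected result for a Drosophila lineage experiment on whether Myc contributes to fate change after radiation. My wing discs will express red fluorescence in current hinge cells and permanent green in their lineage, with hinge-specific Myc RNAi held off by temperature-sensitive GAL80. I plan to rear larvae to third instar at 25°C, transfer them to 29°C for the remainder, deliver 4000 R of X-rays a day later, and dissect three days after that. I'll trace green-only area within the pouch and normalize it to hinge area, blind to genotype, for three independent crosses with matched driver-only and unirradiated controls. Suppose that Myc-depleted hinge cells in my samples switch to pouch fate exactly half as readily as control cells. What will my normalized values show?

Let's start with what green-only pouch area measures: the number of hinge cells that converted and lost their red signal, multiplied by their subsequent growth. We then divide by hinge area.

Could Myc depletion simply stunt the hinge and mimic a block in conversion? Imagine that fate change is untouched but the hinge is 30% smaller. We get roughly 30% fewer converts, divide by 30% less hinge, and recover the control value. To fake a halving, converted territory would have to shrink twice as much in relative size as its source. RNAi starts in earnest only in third instar, with the hinge already established, and converts switch off the driver and should gradually recover Myc. Lingering knockdown could trim their growth, while a hinge that keeps falling behind would push the ratio upward. Both are probably modest, although severe hinge loss would undermine the normalization.

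We also get some green-only area without radiation, from earlier driver expression and GAL80 leakiness at 25°C. The unirradiated discs measure this background, but those larvae will probably pupariate before four days at 29°C are up, so we should collect them at wandering stage.

We should therefore expect irradiated Myc RNAi discs to give roughly half the normalized value of irradiated driver-only discs, after subtracting each genotype's background. For illustration, 0.20 would become about 0.10, with unirradiated values near zero. If Myc had no role in conversion, the ratios should be similar. Reporting raw hinge areas alongside them will show how much stunting occurred.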